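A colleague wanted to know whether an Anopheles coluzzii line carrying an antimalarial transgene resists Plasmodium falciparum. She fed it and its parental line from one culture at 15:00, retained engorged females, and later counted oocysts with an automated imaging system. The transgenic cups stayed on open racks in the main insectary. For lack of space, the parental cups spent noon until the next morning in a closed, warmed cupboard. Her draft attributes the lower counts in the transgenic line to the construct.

The draft cannot yet support that claim, because the parental mosquitoes were in the dark around the meal. Darkness from a few hours before feeding until the next morning can increase both the proportion infected and the oocyst burden. It can do so at the same feeding hour and with similar meal sizes, so her precautions do not remove it. Expect her controls to be inflated and the construct to look better than it is. Since line and location coincide completely, no model can separate them. She should repeat the work as follows.

1. Give both lines identical lighting. Keep all cups dark for three hours before feeding, under foil during the meal, and in opaque containers for about 18 hours afterwards. Then resume the 12:12 cycle.
2. If two locations are necessary, put both lines in each, in identical enclosures. Check temperature and humidity inside them, and use uniformly reared females of the same age.
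3. Measure the local lighting effect by splitting one parental cohort and culture between dark and lit cups in one incubator. Repeat over several feeds and compare meal sizes in a subsample.
4. Fit binomial models to prevalence and negative binomial models to counts, with zero inflation if needed. Treat line, and lighting where it varies, as fixed, with feed and cup as random. Inspect each feed.
5. Report 100 × (1 − transgenic/parental) for both outcomes, since prevalence saturates as burdens rise. Include the parental values, looking for at least 50% prevalence and five oocysts per midgut.

The first step matters most. The evidence for the lighting effect comes from one laboratory, colony and parasite strain, and neither its mechanism nor the most sensitive part of the dark period is known. She should therefore match the whole period and use the third step to learn its size in her own mosquitoes.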